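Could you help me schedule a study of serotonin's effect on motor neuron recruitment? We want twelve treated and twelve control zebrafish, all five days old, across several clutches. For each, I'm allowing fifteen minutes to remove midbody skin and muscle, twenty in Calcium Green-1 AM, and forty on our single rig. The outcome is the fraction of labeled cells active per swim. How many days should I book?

Your timetable spends effort on exposing the cells and allows little time for uptake. If a label normally reaches its targets through their own projections, that trade can backfire: surgery may disconnect them and expose other cells, and replication won't remove the resulting bias.

This dye probably enters through motor axons in the muscle you'd discard. You could lose motor neurons, gain interneurons, and attribute an interneuron response to serotonin to the motor pool. Twenty minutes may also leave somata dim. Neither risk has a measured size.

Build the schedule around peeling only the skin, on both sides, followed by a full hour in 50 µg/mL dye in darkness and a thorough wash. With the muscle intact, most local motor neurons load and sensory neurons take up little. Limited proxy-dye evidence puts coverage near 84%, with about 5% of labeled cells off target.

Start a larva every fifty minutes, so that loading overlaps with recording and each gets the same hour. Six larvae, three per group, will take about seven hours. Book four days and one spare, with clutches timed to be five days old on each.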